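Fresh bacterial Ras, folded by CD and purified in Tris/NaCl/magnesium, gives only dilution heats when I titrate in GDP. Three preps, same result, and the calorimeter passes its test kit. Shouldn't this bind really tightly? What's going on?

Yes, it binds with picomolar affinity, which is why your Ras is almost certainly already full of GDP. It picks up nucleotide in the bacteria, and magnesium keeps it there throughout purification. Swapping GDP for GDP produces no net heat.

To confirm, heat an aliquot of 50 µM protein at 95°C for five minutes, spin, and scan the supernatant. Full occupancy gives a peak at 253 nm of about 0.7 in a 1 cm path. Ion-pair HPLC will identify the nucleotide.

To make empty Ras:

1. Exchange into magnesium-free, phosphate-free Tris at pH 7.5 with 200 mM ammonium sulfate, 10 µM ZnCl2 and 1 mM DTT. Avoid EDTA, which inhibits the enzymes used next.

2. Add a 1.5-fold molar excess of GppCp and about 2 to 5 U of alkaline phosphatase per mg of Ras. Leave for a few hours at room temperature or overnight at 4°C, until HPLC shows no GDP. The analogue protects Ras while the GDP is destroyed.

3. Digest the analogue with snake venom phosphodiesterase, again following by HPLC.

4. Gel filter in the cold into ITC buffer containing 5 mM MgCl2 and 0.5 mM TCEP. Remove both enzymes thoroughly, or they will consume your titrant. Use the protein that day, because empty Ras is unstable.

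Start with 10 µM Ras and 100 µM GDP in matched buffer at 10 to 15°C. Expect a step, which gives enthalpy and active fraction but is too steep to give a Kd. Low stoichiometry suggests leftover GDP or damaged protein. If verified empty protein still gives no heat, change the temperature by 10°C, since the enthalpy may be near zero.

For affinity, use displacement ITC against a weak ligand such as GMP, or measure on and off rates with mant-GDP. If you only need to show that the preps are active, skip the stripping and watch mant-GDP fluorescence rise when you add EDTA in excess over magnesium.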